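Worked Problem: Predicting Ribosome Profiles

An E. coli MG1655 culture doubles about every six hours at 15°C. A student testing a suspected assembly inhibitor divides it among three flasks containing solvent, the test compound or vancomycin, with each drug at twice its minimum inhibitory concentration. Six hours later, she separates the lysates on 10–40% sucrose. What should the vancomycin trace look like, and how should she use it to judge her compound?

Drugs with no ribosomal target can still add a peak to a gradient. Predict 30S, 50S and 70S plus a feature near 40S, where genuine large-subunit precursors also sediment. Lysis may be responsible, though evidence is sparse, so check the actual control. An extra peak at six hours therefore cannot establish blocked assembly. Add labeled uridine with the drug and sample within minutes, confirming that vancomycin still looks normal. Accept a particle as a precursor if it appears early, carries immature rRNA and assembly factors, and matures after drug washout.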